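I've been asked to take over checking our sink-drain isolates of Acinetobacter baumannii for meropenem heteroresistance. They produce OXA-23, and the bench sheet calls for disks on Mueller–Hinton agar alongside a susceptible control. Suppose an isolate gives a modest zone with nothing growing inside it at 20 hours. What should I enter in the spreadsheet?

I know OXA-48-like-producing Enterobacterales can have empty zones at 20 hours and colonies by 40. With my different organism and enzyme, that is only a risk, and the timing could differ. I can check by measuring diameters on schedule, then keeping clear plates and controls to 40 hours across a representative set. If nothing new emerges, overnight reading is reasonable here.

Late colonies would be presumptive even with clean controls, being perhaps resistant cells, perhaps ordinary survivors after the isolate depleted the drug. I'll enter "undetermined" and put the plate back.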